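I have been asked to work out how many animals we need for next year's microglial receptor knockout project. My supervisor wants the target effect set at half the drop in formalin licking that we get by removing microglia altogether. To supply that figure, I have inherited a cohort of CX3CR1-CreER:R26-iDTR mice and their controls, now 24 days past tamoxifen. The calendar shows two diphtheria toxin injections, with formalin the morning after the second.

My sample size will only be as good as that drop, so which cells will be missing that morning? The 24 days protect blood monocytes and skin macrophages. They do not protect macrophages in the dorsal root ganglia, and those can drive pain too. I would probably credit microglia with both effects. Since the required group size scales with one over the effect squared, an inflated drop would leave the knockout project underpowered. The bias has not been measured, so I cannot subtract it later.

I will move both the formalin injection and the scoring to three days after the second dose. The ganglia should have refilled by then, with the cord still mostly empty of microglia.

That timing has thin support, so I need tissue from every mouse I score. I will count Iba1 cells in dorsal horn and lumbar ganglia and F4/80 cells in paw skin, then divide each density by its control. I want a low spinal ratio and the others near one. Losing only second-phase licking will not reassure me, since macrophage loss can look identical. Even with good ratios, I will budget cautiously, because newly returned macrophages may not work normally.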